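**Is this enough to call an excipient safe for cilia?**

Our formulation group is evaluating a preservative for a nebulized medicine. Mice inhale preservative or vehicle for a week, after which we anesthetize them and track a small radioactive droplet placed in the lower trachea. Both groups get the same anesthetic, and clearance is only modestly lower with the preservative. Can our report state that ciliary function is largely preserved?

Those recordings cannot support that statement. Air moving outward during ordinary breathing also transports mucus. A live mouse can retain about 80% of normal clearance with paralyzed cilia, or about half with its ciliated cells gone. Matching anesthesia does not cancel this effect, and no fixed correction removes it, because airflow matters chiefly in the damaged group.

Repeat the exposure, but euthanize by ketamine/xylazine overdose before placing the droplet. After confirming death, move straight to delivery on the same schedule for every mouse. Keep animals flat, unopened and at 37°C. Place about 150 nL near the bifurcation, begin counting within half a minute and continue for 15 minutes.

Plot 100 × (1 − remaining counts/initial counts), fit the early fast phase and divide the preservative slope by the vehicle slope. Healthy cilia keep clearing under these conditions, so a ratio near zero indicates lost ciliary transport. Intermediate ratios do not necessarily give the fraction of functioning cilia.

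Laboratories have not all agreed on this behavior. Test it locally by confirming that euthanasia spares most vehicle clearance and abolishes clearance in known immotile animals.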